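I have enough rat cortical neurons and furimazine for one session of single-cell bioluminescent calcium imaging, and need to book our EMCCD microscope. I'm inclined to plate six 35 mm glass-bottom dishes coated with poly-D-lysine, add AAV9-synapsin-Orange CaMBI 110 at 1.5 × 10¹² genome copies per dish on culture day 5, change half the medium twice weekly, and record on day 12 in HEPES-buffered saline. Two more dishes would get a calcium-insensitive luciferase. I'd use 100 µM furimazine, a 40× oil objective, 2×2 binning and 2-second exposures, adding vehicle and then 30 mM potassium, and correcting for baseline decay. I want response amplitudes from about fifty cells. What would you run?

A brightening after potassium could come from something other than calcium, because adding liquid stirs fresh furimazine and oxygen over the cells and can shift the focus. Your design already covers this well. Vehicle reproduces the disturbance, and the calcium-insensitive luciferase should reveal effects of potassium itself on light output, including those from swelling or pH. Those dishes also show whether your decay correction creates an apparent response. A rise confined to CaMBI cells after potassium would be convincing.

Those controls cannot rescue a session in which nothing responds, so it is worth asking whether the sensor will still work after a week of strong expression. One would expect more protein to give more light, and it took an experiment to suggest otherwise. Overexpressed Orange CaMBI 110 clumps into puncta, leaving cells that still fluoresce but barely luminesce and do not respond to stimulation. Nothing in your plan would let you predict that. At this dose, clumping can be extensive by the fifth day after adding virus, although the timing rests on limited observation.

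I would therefore move the booking to culture day 9, four days after transduction, and keep your dishes, optics, additions and decay correction. Starting on day 8, take a daily look at the orange fluorescence under high magnification, and record early if puncta begin to spread. Set aside punctate cells before viewing the traces, then report amplitudes from the diffuse cells together with the proportion excluded.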